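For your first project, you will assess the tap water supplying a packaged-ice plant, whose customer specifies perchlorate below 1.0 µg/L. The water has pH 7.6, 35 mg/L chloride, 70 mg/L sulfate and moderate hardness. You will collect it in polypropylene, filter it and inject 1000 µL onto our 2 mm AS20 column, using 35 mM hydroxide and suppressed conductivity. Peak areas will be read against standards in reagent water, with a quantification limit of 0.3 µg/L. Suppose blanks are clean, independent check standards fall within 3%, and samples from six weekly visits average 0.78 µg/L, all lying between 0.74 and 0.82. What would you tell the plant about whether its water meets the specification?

My mean is 0.78 µg/L against a limit of 1.0, so the water passes provided I am recovering more than about 78% of its perchlorate. For the highest sample, I need more than 82%. The question is whether I have shown that.

The results are well above the quantification limit, and their spread is small. Clean blanks rule out appreciable contamination, and the check standards support the calibration. Perchlorate is stable and has little tendency to stick to polypropylene or ordinary filters. An unresolved extra peak would normally inflate the result, which would not threaten a pass.

But my standards are in reagent water, and I am putting a full millilitre of tap water onto a narrow column. That carries about 1 µeq of chloride, 1.5 of sulfate and perhaps another 2 of bicarbonate, against roughly 8 picoequivalents of perchlorate. From memory, the column capacity is several tens of microequivalents, so I would not expect gross overload, and perchlorate is strongly retained. Still, that load can broaden the peak and leave it on the tail of the major anions. Using area protects me against broadening alone, but not against losing the edges of a tiny peak into a sloping baseline. Results differ between laboratories, and I cannot tell from the composition whether that loss is negligible or reaches a fifth.

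Nothing I have run tests this. The check standards say nothing about the tap water matrix, and six similar samples would share the same bias. At 75% recovery, my reassuringly steady 0.78 would really be 1.04.

I would tell the plant that the readings are below the limit, but that I cannot yet confirm compliance because the method may read low in its water. I would first run standard additions on that water, adding about 0.5, 1 and 2 µg/L before filtration, and issue a pass if the corrected concentrations, with their uncertainty, stay below 1.0 µg/L.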